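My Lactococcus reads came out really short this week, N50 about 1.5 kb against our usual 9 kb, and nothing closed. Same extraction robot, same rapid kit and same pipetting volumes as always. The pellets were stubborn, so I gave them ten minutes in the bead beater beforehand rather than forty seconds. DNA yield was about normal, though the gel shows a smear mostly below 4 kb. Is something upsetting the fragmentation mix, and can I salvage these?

The ten minutes of bead beating almost certainly sheared your DNA. The smear was there before library preparation, so the fragmentation mix is probably fine.

- For closed genomes, extract again. Digest pellets with 20 mg/ml lysozyme, optionally with mutanolysin, for 30 to 60 minutes at 37°C, then proteinase K, and beat for forty seconds at most. Younger cultures lyse more easily. Check that the DNA runs mostly above 20 kb.
- If you cannot regrow them, try a 0.5× bead cleanup followed by ligation sequencing, which avoids further cutting. Expect heavy losses and probably still draft assemblies, because few fragments will span the rRNA operons.

Keep the existing reads, as they remain useful for identification, gene screening and adding depth to the new run.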